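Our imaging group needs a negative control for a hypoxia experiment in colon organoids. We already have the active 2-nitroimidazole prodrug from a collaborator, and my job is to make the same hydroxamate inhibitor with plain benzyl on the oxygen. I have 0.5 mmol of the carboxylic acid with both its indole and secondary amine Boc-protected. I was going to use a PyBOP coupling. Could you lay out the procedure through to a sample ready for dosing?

Your PyBOP plan is the right one. The order of assembly needs changing when you are installing the 1-methyl-2-nitroimidazol-5-ylmethyl group itself, because its hydroxylamine decomposes. In that case, one makes the hydroxamic acid and alkylates it afterward. You are making only the benzyl compound, and O-benzylhydroxylamine hydrochloride is a stable commercial solid. The following amounts are reasonable starting conditions.

1. Dissolve your 0.5 mmol of acid in about 5 mL of dry THF. Add 0.55 mmol of PyBOP and 1.5 mmol of triethylamine, and stir for ten minutes.
2. Add 0.6 mmol of O-benzylhydroxylamine hydrochloride. Leave the mixture stirring at ambient temperature overnight, and check conversion by LC-MS.
3. Dilute with ethyl acetate and wash with dilute citric acid, sodium bicarbonate and brine. Dry, concentrate and purify on silica. Couplings of this kind generally deliver about 60–90%.
4. Dissolve the product in dichloromethane and add triisopropylsilane, followed by trifluoroacetic acid. The silane helps protect the indole from tert-butyl cations. Allow about an hour, and make sure that both Boc groups are gone before evaporating.
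5. Purify on a reversed-phase column and freeze-dry the clean fractions.
6. Verify the structure by NMR and look for a molecular mass 90 Da higher than that of the unmasked inhibitor. The benzyl–oxygen bond came ready-made in the reagent, so the attachment site is not in doubt.
7. Establish by analytical HPLC that the sample contains no detectable free inhibitor, which would make your control appear active. Account for any trifluoroacetate counterion when weighing out the DMSO stock.

Dose the control at the same concentrations as your collaborator's prodrug, under both oxygen conditions. It has no nitro group to reduce and should stay masked, which you can confirm by LC-MS of an organoid extract.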